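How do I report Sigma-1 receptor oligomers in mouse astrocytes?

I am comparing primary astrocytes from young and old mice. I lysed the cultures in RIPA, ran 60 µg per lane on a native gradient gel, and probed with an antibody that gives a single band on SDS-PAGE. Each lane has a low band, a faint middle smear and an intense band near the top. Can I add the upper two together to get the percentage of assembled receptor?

Best answer: That sum could greatly overstate assembly and hide an age difference, because your intense top band is probably background. In heavily loaded RIPA lysate, it can be just as strong in cells that lack the receptor. Your SDS-PAGE result does not rule this out, since native gels present different epitopes and complexes.

Run wild-type and receptor-knockout astrocytes on one native gel at about 25 and 60 µg, and accept only regions that vanish in the knockout. Expect the top to fade at 25 µg, although fading alone proves nothing. Also give live cultures 2 µM of the antagonist BD-1047 for three hours, which should move signal from the bottom to the middle.

If these controls agree, measure the middle oligomers (O) and the lower protomers (P), which may include dimers. Report O/(O+P) and P/(O+P) for each lane, leaving out the top, and do not normalise to a separate denaturing blot.

This pattern rests on one cell line, antibody and buffer system, so your astrocyte knockout has the final say. The fractions describe only what survives extraction.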